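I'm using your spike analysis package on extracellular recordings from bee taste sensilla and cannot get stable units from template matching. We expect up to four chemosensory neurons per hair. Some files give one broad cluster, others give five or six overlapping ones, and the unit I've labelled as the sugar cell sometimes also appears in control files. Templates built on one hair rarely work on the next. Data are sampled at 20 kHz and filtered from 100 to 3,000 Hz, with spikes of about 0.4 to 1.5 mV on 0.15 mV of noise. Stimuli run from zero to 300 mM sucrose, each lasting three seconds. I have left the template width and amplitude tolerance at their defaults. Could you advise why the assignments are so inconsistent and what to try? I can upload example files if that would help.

The likeliest cause is that spike shape changes within and between contacts, so fixed templates split one neuron into several clusters or merge similar ones. Taste spikes change height with firing rate and contact resistance, and each hair has its own geometry, so templates generally won't transfer. Four neurons also needn't give four clusters, because sucrose usually drives only one or two strongly.

Overlapping spikes are the next suspect, especially if the extra clusters appear at high concentrations. Noise probably contributes too: if 0.15 mV is RMS, your smallest spikes are under three times the noise and cannot be sorted reliably. The sugar unit in your controls may be a water or salt cell of similar shape, the sugar cell itself responding to water, or sucrose carryover if it appears only after strong stimuli.

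To separate these, plot amplitude against time and against the preceding interspike interval for one good hair. A continuous drifting band suggests one cell, so merge those clusters. Parallel bands suggest separate cells, while occasional large or notched waveforms suggest overlaps.

Then build templates for each hair from a middle concentration, excluding the contact artefact, usually the first 20 to 50 ms. Start with two or three units, a window of about 2 to 3 ms adjusted to cover the whole spike, and an amplitude tolerance near 30%. Set detection at about four times the noise standard deviation. Your sampling rate and filter are reasonable, though a 300 Hz high-pass can help if the baseline wanders. Check against a few hand-marked files, aiming for under about 1% of each unit's intervals below 2 ms. In bumblebee galeal hairs, coupled neurons fire in bursts, so inspect the burst endings, where a second cell's spike can overlap the first's.

If the clusters still merge, report total spike counts alongside the control, which is a standard measure. Sugars can suppress water firing, so subtracting the control may underestimate weak responses. For thresholds, use hair positions that are quiet in water. On the bumblebee galea, the three A-type hairs nearest the tip tend to be quieter than the next three, but check your own control files by position. The most useful examples to upload would be control, middle and 300 mM files from one hair, with your settings.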